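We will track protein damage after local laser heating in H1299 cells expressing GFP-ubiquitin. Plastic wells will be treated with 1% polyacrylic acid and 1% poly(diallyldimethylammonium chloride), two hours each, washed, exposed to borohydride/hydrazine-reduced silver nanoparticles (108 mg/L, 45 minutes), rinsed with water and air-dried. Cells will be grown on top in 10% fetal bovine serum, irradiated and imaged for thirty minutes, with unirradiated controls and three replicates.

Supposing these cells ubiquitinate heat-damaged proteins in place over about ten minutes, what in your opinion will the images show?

What you see will depend on whether conjugation holds enough GFP-ubiquitin in place to stand out from the mobile pool. Tagged in the usual way, at its N-terminus, ubiquitin can still be conjugated. Attachment to poorly mobile, damaged proteins retains it while fresh molecules diffuse in, so local ubiquitination should raise local fluorescence.

One difference from your controls is that only the irradiated region receives the intense light and heat, so bleaching or thermal loss of GFP there will not cancel. To hide the response, that loss would have to persist for many minutes. Mobile GFP-ubiquitin should refill a narrow region within seconds, and the molecules recruited later will mostly have been outside it. The laser could also alter the silver and its scattering or quenching, but quenching reaches only tens of nanometres or so, and a surface mark would appear immediately and stay fixed to the plate. Neither resembles a gradual rise inside a cell.

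The coating is shared with the controls, but its effects need not cancel if it exhausts the ubiquitin response before you start. Free polycation can damage membranes, and dissolved silver can stress proteins. Here, however, the polymer is adsorbed and washed, soluble reductant residues are rinsed away, and serum and chloride bind much of the released silver. Stress severe enough to prevent recruitment is unlikely, and would probably show as rounding or widespread aggregates in the unirradiated cells.

I expect the images to show GFP-ubiquitin accumulating in the shape of the heated spot or track, possibly after a brief initial dip. It should become visible within a few minutes and be strongest at around ten minutes or somewhat later, most clearly near the bottom of the cell, closest to the silver. It may then persist or begin to fade by thirty minutes, depending on clearance. The surrounding cytoplasm may dim slightly, while unirradiated cells should keep their starting distribution.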